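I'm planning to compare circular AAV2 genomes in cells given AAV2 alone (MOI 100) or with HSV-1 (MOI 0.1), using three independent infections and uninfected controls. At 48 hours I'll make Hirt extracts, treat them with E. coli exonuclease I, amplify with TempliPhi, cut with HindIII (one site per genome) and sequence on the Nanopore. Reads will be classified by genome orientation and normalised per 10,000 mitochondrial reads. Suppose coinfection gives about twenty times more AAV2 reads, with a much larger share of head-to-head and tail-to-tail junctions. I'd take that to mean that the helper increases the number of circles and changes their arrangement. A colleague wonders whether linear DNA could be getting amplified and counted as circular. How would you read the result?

The first question is what survives the selection. Exonuclease I digests single-stranded DNA from a free 3′ end, so it spares circles but also leaves linear duplexes essentially intact. TempliPhi favours circles, but its random primers and strand-displacing polymerase also amplify linear DNA, especially long concatemers.

The amounts determine whether this matters. Without helper, roughly 100 input genomes per cell, if the MOI counts genomes, might yield a few to a few tens of circles. HSV-1 initially reaches about 10% of cells, but 48 hours allows two or more rounds of spread. Cells supporting AAV2 replication can accumulate roughly 10,000 to 100,000 genomes, many as linear duplex intermediates. Even at a hundredth of the efficiency of circles, these would contribute the equivalent of 100 to 1,000 templates, enough to explain the entire increase. Head-to-head and tail-to-tail junctions are also precisely what rolling-hairpin replication produces in linear dimers. After HindIII digestion, such a junction fragment looks the same whether it came from a circle or a linear molecule.

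The denominator can move as well. HSV-1 depletes mitochondrial DNA through its UL12.5 nuclease. If spread is extensive, a rough fall from 1,000 copies per cell to 100 would inflate normalised AAV2 reads tenfold without any change in AAV2. Uninfected controls reveal neither bias in the AAV2 counts.

The result therefore most likely reflects helper-driven replication, with linear intermediates counted as circles and the ratio inflated by mitochondrial loss. It does not establish more circles or rearranged ones. The extracts should be treated with a nuclease that removes linear duplexes, such as exonuclease V, with removal checked using linear spikes that include hairpin ends, which can resist digestion. Counts should be normalised to a plasmid added per cell before extraction, and circularity confirmed on unamplified DNA by two-dimensional gel electrophoresis and Southern blotting.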